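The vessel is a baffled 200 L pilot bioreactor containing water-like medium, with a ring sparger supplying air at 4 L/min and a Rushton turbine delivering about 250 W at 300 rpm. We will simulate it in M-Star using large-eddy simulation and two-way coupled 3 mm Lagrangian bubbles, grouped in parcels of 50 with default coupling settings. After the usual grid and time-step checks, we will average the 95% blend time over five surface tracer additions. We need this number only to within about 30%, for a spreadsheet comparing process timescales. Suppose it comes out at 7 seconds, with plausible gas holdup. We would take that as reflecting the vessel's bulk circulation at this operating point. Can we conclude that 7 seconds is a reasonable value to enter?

The setting I would examine first is the parcel size, since two-way coupling can concentrate the force of 50 bubbles at one location. A 3 mm bubble holds about 0.014 mL, so each parcel carries 0.7 mL, equivalent to an 11 mm sphere. That may well exceed your grid spacing and could create artificial local plumes, even with plausible overall holdup.

Whether this affects blending depends on how much of the circulation the gas drives. Assuming ordinary proportions, 200 L gives a diameter and liquid depth of about 0.63 m. Air rising through that depth at 4 L/min supplies roughly 0.4 W, against 250 W from the impeller. With a residence time of a few seconds, holdup should be around 0.1%, giving a total buoyancy of only about 2 N, whereas the impeller discharge carries a momentum flux of many tens of newtons. Even a clumsy distribution of that buoyancy should barely alter the bulk flow.

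Gas could still matter by flooding the turbine or forming large cavities behind its blades, which Lagrangian bubbles would represent poorly. Your power and speed, with a Rushton power number near five, imply an impeller about 0.21 m across. The gas flow number is then about 0.0015 and the Froude number about 0.5, far from flooding and well below the gas loading needed for large cavities. The turbine should pump almost as it would without air.

That leaves the size of the answer itself. The Reynolds number is around 200,000, so the flow is fully turbulent. For an impeller one third of the tank diameter, 95% blending takes roughly 30 revolutions, or about 6 seconds at 300 rpm. Seven seconds agrees well with that, especially for addition at the surface. Individual additions will vary with the passing eddies, but even 20% scatter would leave a standard error of only about 9% after averaging five, and your grid and time-step checks address numerical resolution.

Yes, a result of 7 seconds could reasonably be read as the impeller-driven bulk blend time at this operating point, to the accuracy you need. Run the simulation as planned and, if that is the result, enter it in the spreadsheet.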